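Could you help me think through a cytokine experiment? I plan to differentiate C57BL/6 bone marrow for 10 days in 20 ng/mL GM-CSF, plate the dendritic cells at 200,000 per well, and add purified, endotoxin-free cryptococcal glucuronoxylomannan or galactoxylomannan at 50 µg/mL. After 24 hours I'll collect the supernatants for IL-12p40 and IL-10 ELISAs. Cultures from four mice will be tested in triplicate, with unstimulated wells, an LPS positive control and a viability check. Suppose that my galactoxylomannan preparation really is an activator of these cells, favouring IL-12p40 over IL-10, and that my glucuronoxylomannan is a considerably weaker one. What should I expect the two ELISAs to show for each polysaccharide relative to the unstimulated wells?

Bone marrow cells grown in GM-CSF readily secrete IL-12p40 when activated and usually make more modest amounts of IL-10. Both accumulate in the medium, so 200,000 cells over 24 hours should suit these ELISAs.

One possible complication is that such cultures contain both dendritic and macrophage-like cells, and some mature spontaneously by day 10, raising background IL-12p40. To conceal activation, that background would have to approach the cells' maximal output. Ordinarily it is far lower, and the unstimulated and LPS wells will show the available range. The mixture affects which cells receive credit for the response, but should not reverse the ranking.

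Another is that glucuronoxylomannan can be immunosuppressive and might induce IL-10 that restrains IL-12p40. A large IL-10 response would be needed to change the picture, which is unlikely for a preparation that is a considerably weaker activator. Endotoxin and toxicity are already addressed by the preparation and the viability check.

Galactoxylomannan should therefore give a clear rise in IL-12p40 over unstimulated wells, with a smaller IL-10 increase that may remain near the detection limit. Glucuronoxylomannan should give a much smaller IL-12p40 rise, possibly indistinguishable from baseline, and little or no additional IL-10. LPS should raise both. Concentrations are more informative than fold changes if baseline IL-10 is undetectable, and the result should be reported as IL-12p40, since that subunit also occurs free and in IL-23 and does not establish production of IL-12p70.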